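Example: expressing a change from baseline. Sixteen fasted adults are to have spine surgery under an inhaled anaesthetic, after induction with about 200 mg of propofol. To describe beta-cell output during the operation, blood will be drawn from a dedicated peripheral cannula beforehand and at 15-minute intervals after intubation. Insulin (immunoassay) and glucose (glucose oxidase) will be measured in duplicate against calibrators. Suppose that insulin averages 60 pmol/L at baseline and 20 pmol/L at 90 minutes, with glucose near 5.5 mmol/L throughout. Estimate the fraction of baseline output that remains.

If your estimate proved wrong despite good duplicates and calibrators, I would look first between the pancreas and the cannula. The liver removes roughly half of secreted insulin on first pass, so greater extraction during anaesthesia could resemble reduced secretion. To explain the whole fall through first-pass loss, extraction would have to rise from about 50% to about 83%. Inhaled anaesthetics can lower liver blood flow and so raise fractional extraction somewhat, but lower flow also slows the removal of recirculating insulin, and the effects largely offset each other. Even an uncompensated shift to 60% would only move the remaining output from 33% to about 42%. Meanwhile, inhaled agents and surgical sympathetic activity both suppress secretion, making a real fall the likelier explanation.

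The other step I would check is collection. Haemolysis in cannula samples releases an enzyme that degrades insulin, and both duplicates would agree on the low value. Losing two thirds on average would require substantial haemolysis, consistently in the later samples across sixteen patients. That is unlikely with a dedicated cannula and prompt separation, and pink plasma would usually give it away.

Insulin's half-life is only minutes, so the 90-minute concentration should track current output, and steady glucose means that the glucose stimulus is comparable. I would report that roughly one third of baseline output remains (20/60), a fall of about 67%, assuming broadly unchanged clearance. C-peptide would refine that estimate, but is unlikely to overturn it.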